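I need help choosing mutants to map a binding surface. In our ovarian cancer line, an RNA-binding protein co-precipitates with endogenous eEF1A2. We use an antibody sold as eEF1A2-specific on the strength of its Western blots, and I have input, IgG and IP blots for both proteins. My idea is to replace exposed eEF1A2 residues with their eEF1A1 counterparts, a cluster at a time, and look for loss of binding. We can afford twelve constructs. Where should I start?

Repeat your pulldown in eEF1A2-knockout cells, blotting for eEF1A1 as well, before ordering any mutants. Your design assumes that eEF1A1 does not bind. The two proteins are roughly nine-tenths identical, and an antibody that separates them after denaturation may collect both from lysate. If eEF1A1 carries the partner too, all twelve swaps could leave binding intact.

Check the immunogen against eEF1A1 and obtain a selective antibody to detect it. Process parental and knockout lysates together, then probe input, IgG and IP for the partner and both paralogs. Use duplicate membranes, since the paralogs migrate together. Note whether eEF1A1 rises in the knockout input, which could inflate cross-capture.

Should eEF1A1 and the partner still precipitate above IgG, your antibody cannot tell you which form is responsible. Should both be absent from the pulldown but present in the input, recovery requires eEF1A2.

Then use your first two constructs to pull down each tagged paralog separately at comparable expression. If the partner prefers eEF1A2, spend the remaining ten on clusters of differing surface residues. If it associates equally with both, target conserved surfaces instead.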